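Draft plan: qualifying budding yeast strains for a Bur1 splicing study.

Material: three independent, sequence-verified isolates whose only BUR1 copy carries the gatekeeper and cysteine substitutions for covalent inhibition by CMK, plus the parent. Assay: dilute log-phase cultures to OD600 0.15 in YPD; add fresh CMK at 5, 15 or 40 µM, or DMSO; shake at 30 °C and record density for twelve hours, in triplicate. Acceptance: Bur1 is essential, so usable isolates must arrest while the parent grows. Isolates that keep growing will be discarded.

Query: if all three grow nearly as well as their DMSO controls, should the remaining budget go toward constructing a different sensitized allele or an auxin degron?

Three independent, sequence-verified isolates behaving alike make a construction accident improbable, and with no second BUR1 copy there is no wild-type kinase to cover for them. The allele could truly be insensitive, but I first need to ask whether continued growth would show that.

The expectation of arrest comes from losing the gene, which removes the protein completely and permanently. A single addition of CMK does something different. It leaves the protein in place, may spare a little activity, and must keep inactivating newly made kinase as the culture expands. A reactive chloromethyl ketone may also be consumed in rich medium or pumped out of cells over twelve hours, though labs differ on whether CMK inhibition actually fades in liquid culture. Bur1 could therefore be strongly inhibited for the minutes that matter to a splicing experiment while the growth curve barely moves. Even sustained inhibition might leave enough activity for division.

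Do the controls help? The parent reveals off-target toxicity, but says nothing about target engagement. DMSO accounts for solvent, and the dose range makes simple underdosing less likely, but neither tells me how much Bur1 activity growth requires. So the acceptance rule could discard perfectly usable strains.

I would spend the money on neither replacement yet. Another sensitized allele could fail the same growth test, and a degron acts more slowly and removes the whole protein, which changes the question. I would keep all three isolates and treat them and the parent with CMK or DMSO for roughly ten to thirty minutes, then blot for a direct Bur1 product, preferably phosphorylated Spt5 C-terminal repeats against total Spt5. That comparison also shows whether the substitutions weaken the kinase without drug.

I think it more likely than not that phosphorylation will drop specifically in the engineered strains, qualifying them for short treatments. Only if it stays unchanged would I fund the degron.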